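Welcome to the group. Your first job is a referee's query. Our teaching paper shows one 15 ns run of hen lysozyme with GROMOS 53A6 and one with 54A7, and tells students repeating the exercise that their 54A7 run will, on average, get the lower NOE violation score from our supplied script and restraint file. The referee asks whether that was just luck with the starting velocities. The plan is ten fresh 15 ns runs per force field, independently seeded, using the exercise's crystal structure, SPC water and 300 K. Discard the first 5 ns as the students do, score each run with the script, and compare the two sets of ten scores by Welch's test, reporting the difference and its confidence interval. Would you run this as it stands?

We need to match the test to the paper's claim, which is that students following this exercise will, on average, score lower with 54A7. The obvious worry is that 15 ns cannot sample lysozyme's slower motions, and that runs from one crystal structure stay near their starting point. That would matter if we were ranking the force fields at equilibrium. But our students also run 15 ns from that structure and discard 5 ns, so longer runs or varied structures would answer a different question.

What about the score? NOE violations depend on distance averaging, on pseudoatom corrections and on how hydrogens are constructed for a united-atom model. GROMOS was also parameterised with particular cutoff settings, which our exercise may or may not share, although SPC is its intended water. These details could affect which force field looks physically better, but the supplied script, restraints and protocol define the very outcome we promise, so we should keep them.

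Then we come to Welch's test, which assumes independent observations with roughly normal means. Frames within a trajectory would violate independence, but we take one score per independently seeded run. Sharing a starting structure doesn't spoil that, because we are sampling exactly the variation between seeds that students will meet. Unequal variances are allowed for, and moderate skew is tolerable with equal groups. Using fresh runs also keeps the original, possibly lucky pair out of the evidence.

Could ten per side be too few? The 95% interval will extend a little under one between-run standard deviation either side of the difference. That should resolve an effect large enough to make a useful classroom demonstration, and otherwise it will show us how little we can claim.

We can be confident that this design answers the referee, so let's run it as it stands.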